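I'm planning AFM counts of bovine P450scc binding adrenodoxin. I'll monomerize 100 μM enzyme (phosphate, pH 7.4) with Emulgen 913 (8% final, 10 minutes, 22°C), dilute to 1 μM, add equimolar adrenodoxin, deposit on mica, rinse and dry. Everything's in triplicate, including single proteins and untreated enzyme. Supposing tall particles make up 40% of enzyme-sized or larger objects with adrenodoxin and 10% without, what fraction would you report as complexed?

Let's start with what the detergent does besides separating oligomers. At 8%, could it unfold the enzyme? Emulgen 913 is a mild nonionic detergent of the kind used to solubilize functional P450s, and adding more mostly makes more micelles. We expose concentrated enzyme for just ten minutes, then dilute a hundredfold to 0.08%. It may shift substrate occupancy and adrenodoxin affinity, so our number belongs to these conditions. But to explain the result, damaged enzyme would have to aggregate extensively only when adrenodoxin is added. Ordinary binding to its natural partner is much likelier.

Could leftover detergent supply particles of its own? We probably still have micelles at 0.08%, but they are uncharged, adhere weakly to bare mica and should largely rinse away, along with the phosphate. The treated enzyme alone has the same detergent and drying history, so tall residue and surviving oligomers are already in our 10% background. Adrenodoxin alone tells us whether it forms large clumps, while its monomers, at about 14 kDa against roughly 56 kDa for the enzyme, fall below our size cutoff.

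Then we have the mica, rinse and drying. Negatively charged mica may retain free enzyme and complexes differently, rinsing may remove some adrenodoxin, and drying flattens proteins. Identically dried controls give us a fair height threshold, and these effects are unlikely to create a fourfold rise in tall objects. They do mean we are counting a surface population, from which we shouldn't calculate a solution binding constant.

Now we do the arithmetic. The excess is 40 minus 10, or 30 percentage points. If 10% of uncomplexed objects still look tall and complexes all count as tall, we have 0.40 = f + 0.10(1 − f), giving f = 0.33. We would report roughly one third of the deposited enzyme-sized or larger particles as complexed with adrenodoxin, giving the raw 40% and 10% alongside.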